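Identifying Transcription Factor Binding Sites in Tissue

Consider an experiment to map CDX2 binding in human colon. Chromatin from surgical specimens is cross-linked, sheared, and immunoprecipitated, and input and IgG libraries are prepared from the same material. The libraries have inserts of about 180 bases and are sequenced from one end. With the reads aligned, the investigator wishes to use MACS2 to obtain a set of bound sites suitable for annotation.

Supplying a matched control does not guarantee a cleaner result. MACS2 tests coverage against the larger of the genome-wide rate (reads × fragment length / effective genome size) and local rates. Local rates come from the control when one is given, and otherwise from the surrounding 10 kb of the ChIP. Where a sparse or uneven control underestimates the ChIP background, noise can become significant. Each control should therefore be tested.

1. Fix the fragment length at the measured value with `--nomodel --extsize 180`. An automatic estimate that is too short can itself inflate the count.
2. Call peaks at `-q 0.05` with input, with IgG, and without `-c`, changing nothing else. Remove blacklisted regions from all three lists.
3. Tabulate counts and overlaps. A control that increases the count severalfold is suspect.
4. Repeat at `-q 0.01`, and with both `-g 2.45e9` and `-g 2.7e9`. Large changes reveal many marginal calls.
5. Separate shared peaks from those unique to each run. For each group, compare summit coverage with flanking ChIP coverage, and CDX2 motif frequency with that in matched random regions. This step matters most, since strong shared peaks can carry a noisy list through overall quality checks.
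6. Retain a control that chiefly removes artifacts or contributes distinct, motif-rich peaks. If it chiefly contributes flat, motif-poor peaks, adopt the no-control list and delete sites with an obvious matching pileup in the control.

Before annotation, verify that established targets survive, and report the counts from all runs. Samples that will be compared must be processed alike.

Support for this procedure comes from one factor in liver, without experimental validation of the disputed peaks, and does not show that omitting controls is generally better. A good input remains important for amplified genomes and broad histone marks.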